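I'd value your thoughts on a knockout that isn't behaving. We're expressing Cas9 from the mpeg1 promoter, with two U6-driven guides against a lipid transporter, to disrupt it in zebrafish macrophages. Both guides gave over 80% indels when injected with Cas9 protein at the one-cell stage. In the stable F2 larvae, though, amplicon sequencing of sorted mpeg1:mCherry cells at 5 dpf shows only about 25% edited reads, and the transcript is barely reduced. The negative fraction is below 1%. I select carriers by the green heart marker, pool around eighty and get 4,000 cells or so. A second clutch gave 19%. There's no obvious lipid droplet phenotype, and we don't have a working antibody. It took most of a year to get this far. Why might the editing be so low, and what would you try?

My best bet is too little Cas9 in the macrophages. The guides clearly work, but mpeg1 is a modest driver, transgenes often silence, and a green heart only shows that the insertion is present. Weak U6 expression comes next, since your injections bypassed it. Your sort may also dilute the edits with autofluorescent cells or unedited DNA that macrophages have eaten.

I'd first run RT-qPCR for Cas9 and both guides on sorted cells, with no-RT controls, and stain larvae for Cas9 and mCherry. Patchy or weak Cas9 calls for screening other founders or incrossing to raise the dose. If guides are scarce, try injecting chemically stabilized ones into carriers, though only an increase in editing is informative. Check sort purity under a microscope and tighten the gate if needed. Even a clean sort includes metaphocytes and other immune cells that express mpeg1. They may make Cas9 too, so macrophage editing could be above or below 25%. If Cas9 and guide levels look fine, sequence cells that also carry a second macrophage reporter, such as mfap4.

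Before rebuilding, run a PCR spanning both cut sites, because individual amplicons miss deletions between them. Sample at 10 to 14 dpf too, as edits may accumulate. The transcript and droplet results mean little yet, since 25% edited reads could leave very few null cells.

Meanwhile, look for droplets in macrophages of your high-efficiency crispants, ideally with a lipid challenge. That tells you whether the phenotype is worth chasing. If it is, a global mutant with mpeg1-driven rescue is a good fallback for testing cell autonomy.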